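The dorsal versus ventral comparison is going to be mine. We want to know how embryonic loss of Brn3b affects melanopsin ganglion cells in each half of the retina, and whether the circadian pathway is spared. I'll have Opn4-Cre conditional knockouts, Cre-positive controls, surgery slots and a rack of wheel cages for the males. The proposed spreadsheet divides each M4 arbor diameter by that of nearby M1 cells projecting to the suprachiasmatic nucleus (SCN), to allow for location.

The denominator is going to move. SCN-projecting M1 cells develop smaller somas and arbors in this knockout, despite being called Brn3b-negative for surviving Brn3b-driven toxin ablation. Dividing one shrinking arbor by another would understate the M4 effect and erase the M1 effect altogether. I should handle location by comparing dorsal with dorsal and ventral with ventral across genotypes, at equal distances from the optic disc.

I'll use the surgery slots for bilateral SCN injections of a retrograde, Cre-dependent AAV reporter, 150 nl at roughly 8 × 10^12 GC/mL. Then I can count and reconstruct those cells as a group in their own right. I anticipate just as many melanopsin-labeled cells, but smaller ones with more melanopsin mRNA.

Some retinas must go to in situ hybridization. There is slim evidence of a little Brn3b message in these cells, especially ventrally, so I'll keep the halves separate. Both genotypes go through one run, along with ablation survivors if I can get them. I also need proof of deletion, or residual message will make my background too high.

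Should most control cells beat that background, I'll call them low-expressing and plan a deletion limited to them to test dependence. Should only a fraction beat it, I may have a mixture. Should none, I'll record expression as undetected and look toward an earlier stage or influence from other subtypes.

As for sparing, seeing the males lock onto the light cycle won't answer it. They'll get 21 days of 12:12 at 100 lux, and I'll score days 14 through 21, expecting reduced amplitude, extra running in the light, and onsets that are earlier and less consistent.

Today I'll remove the ratio column and give M1 its own control and knockout columns for each retinal half.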